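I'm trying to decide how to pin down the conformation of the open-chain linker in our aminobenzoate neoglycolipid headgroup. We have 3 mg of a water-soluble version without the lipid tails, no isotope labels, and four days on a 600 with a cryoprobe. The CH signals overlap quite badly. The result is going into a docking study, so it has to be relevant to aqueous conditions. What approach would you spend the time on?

I'd measure couplings in D2O, add ROEs, and compare both with explicit-water MD, since the linker probably populates several rotamers. Put all 3 mg in a Shigemi tube.

- Spend day one assigning with HSQC, HSQC-TOCSY and HMBC, using carbon dispersion to beat the overlap.
- On day two, extract proton couplings from selective 1D TOCSYs, simulating strongly coupled multiplets.
- Use day three for HSQMBC or HECADE, as long-range carbon couplings distinguish otherwise ambiguous rotamers.
- Finish with ROESY at 100, 200 and 300 ms.

If the linkage is a secondary arylamine, first spend a couple of hours screening pH 6 to 10 in 90% H2O at 5 °C with minimal buffer. Its NH exchange is acid-catalyzed, so the best signal may lie above 9. A visible NH, likeliest with the ortho isomer, gives restraints outside the crowded region. Use them if the HSQC shifts match those near neutral pH. Dock all the well-populated conformers.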